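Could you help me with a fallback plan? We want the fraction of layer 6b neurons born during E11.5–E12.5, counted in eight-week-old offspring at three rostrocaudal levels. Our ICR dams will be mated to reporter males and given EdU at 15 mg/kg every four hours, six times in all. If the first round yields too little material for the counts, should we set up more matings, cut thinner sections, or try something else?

Look first at how much you are asking of each mother. She receives a whole series of treatments, and must then give birth and nurse before you have any data. Intensive dosing in pregnancy can leave no offspring to examine, however well it marks the embryos, and repeating it in more mothers repeats the loss.

In your case, the shortage is likely to be of living mice. At that dose and stage, four-hour spacing loses almost every pup, either stillborn or abandoned. Extra matings would mostly waste dams, and thinner sections add no animals. You may hear that the schedule works, and at E10.5–E11.5 it does, with roughly 40% loss. Tolerance appears to change within a day, for reasons unknown.

Fix the timetable around getting pups reared, and do so before the first round. Keep 15 mg/kg, but inject four times, six hours apart, for a total of 60 mg/kg. This gives viable offspring and about fivefold the labeling of one pulse. Halving each dose while keeping six injections is untested, because the handling itself may be responsible. Record stillbirths and abandonment in pilot litters, and if losses remain heavy, go to fewer injections at still wider intervals.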